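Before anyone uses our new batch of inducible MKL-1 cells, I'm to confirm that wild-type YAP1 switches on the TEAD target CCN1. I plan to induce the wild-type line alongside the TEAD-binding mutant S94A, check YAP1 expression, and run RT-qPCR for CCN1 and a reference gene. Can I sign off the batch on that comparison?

S94A would be a poor baseline if I were measuring T antigen, since it raises that in MKL-1 and makes wild-type repression look bigger. That job would call for induced GFP. My readout is CCN1, though, which S94A doesn't induce in these cells, so it is a sound negative control.

I'll induce replicates with 2 μg/mL doxycycline for 3 days, confirm that both proteins are expressed, and compare reference-normalized CCN1 directly. If wild type is clearly above S94A, I'll sign off the batch.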